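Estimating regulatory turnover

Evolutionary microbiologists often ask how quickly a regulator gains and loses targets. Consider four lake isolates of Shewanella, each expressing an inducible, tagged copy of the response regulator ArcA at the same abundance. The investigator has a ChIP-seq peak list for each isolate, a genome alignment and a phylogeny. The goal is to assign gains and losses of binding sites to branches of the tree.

A response regulator's peak list reflects its phosphorylation as well as the DNA available to it. At equal abundance, the phosphorylated fraction may vary about fivefold among strains. Low phosphorylation can weaken promoter binding yet add peaks elsewhere, so both apparent losses and apparent gains may involve unchanged sites.

Before fitting the tree, obtain replicated ChIP-seq from every isolate at a low inducer dose and one about four times higher, including untagged and uninduced controls. Verify that protein increases, and determine shifted over total signal on Phos-tag gels of cold, unboiled extracts. Using common thresholds, score a site as present if it passes at either dose, retaining the separate lists.

Next, examine each site's enrichment alongside phosphorylation, with promoters and other regions kept apart. Peak totals do not measure activity. Treat persistent absences as uncertain unless a missing gene or promoter change explains them, because induction may only narrow the gap.

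Support for this approach is limited, and laboratories' findings differ. Test it by mapping binding in a kinase-deficient derivative of the most phosphorylated isolate.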